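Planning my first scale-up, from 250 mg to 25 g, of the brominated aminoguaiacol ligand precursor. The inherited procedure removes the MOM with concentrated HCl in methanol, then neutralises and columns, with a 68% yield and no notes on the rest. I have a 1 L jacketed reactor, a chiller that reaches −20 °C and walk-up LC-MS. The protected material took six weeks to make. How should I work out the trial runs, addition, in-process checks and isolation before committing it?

Go through 250 mg trials, then 2.5 g, then two halves of the remainder, and aim to crystallise the salt directly. Settle the acid first. HCl can debrominate or chlorinate rings this electron-rich, particularly with bromine para to the new hydroxyl and ortho to the amine. Bromination is probably reversible in acid, so HBr lets the product reform. Your isomer may tolerate HCl, and the missing 32% could also be oxidation during neutralisation and chromatography, or formaldehyde adducts.

Repeat the procedure with an internal standard, assaying before and after workup to locate the loss. Check crude and columned material for ions 78 (debrominated) and 44 (chloro, 3:1 pair) below the ⁷⁹Br ion, since NMR can miss the chloride. Compare with 3 to 5 equivalents of HCl in methanol or isopropanol, and with HBr, holding samples overnight to test stability.

For HBr, slowly add 4 equivalents of acetyl bromide to 0.1 M substrate in dry methanol at −60 °C, stir 30 minutes, then about 12 hours at room temperature, and evaporate. Avoid chloride sources and electron-rich scavengers. The addition is very exothermic, so validate it at your chiller's −20 °C before scaling.

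If HCl proves clean, start the reactor with about 10 mL/g of degassed solvent under nitrogen, checking that it covers the stirrer and probe. Add acid over 30 minutes at 0 to 5 °C, pausing above 10 °C, then warm to 20 to 25 °C. Colder risks accumulating unreacted material. With either acid, vent through a scrubber in the hood, since carcinogenic halomethyl ethers and toxic methyl halides can form.

Sample every 30 minutes initially into cold buffer and inject immediately. Stop below 1% starting material by UV, watching for bromine loss, dimers and products 12 mass units too heavy. If the last two grow, dilute and shorten the reaction.

Add MTBE slowly, seed with trial material, cool, filter and dry under vacuum. Keep the liquors until assayed, and measure halide content before calculating yield. If the salt oils, try isopropanol with ethyl acetate, or neutralise cold with bicarbonate and a little ascorbate, extract quickly and crystallise.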